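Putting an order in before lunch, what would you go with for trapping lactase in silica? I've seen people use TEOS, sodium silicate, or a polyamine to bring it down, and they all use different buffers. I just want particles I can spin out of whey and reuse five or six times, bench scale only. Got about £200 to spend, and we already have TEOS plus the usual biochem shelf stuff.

I'd use your TEOS and order branched polyethyleneimine (PEI, about 25 kDa), since lactase is negatively charged at pH 7 and won't bring silica down well alone. Choose Aspergillus oryzae lactase for acid whey or Kluyveromyces lactis lactase for sweet whey. Small packs of PEI and enzyme should fit your budget.

Start with these conditions:

1. Stir 2.2 mL TEOS vigorously with 7.8 mL of 10 mM HCl until it forms one clear phase.
2. Prepare 45 mL of 100 mM potassium phosphate, pH 7, containing 1 mg/mL each of enzyme protein and neutralised PEI. Include 1 mM MgCl2 for the yeast enzyme, and avoid Tris, which can inhibit it.
3. Add 5 mL of hydrolysed TEOS and stir gently for 30 minutes.
4. Spin at 5,000 g for five minutes, wash three times and store wet at 4 °C.

Clarify the whey first so that curd fines don't build up in your pellet, and track each cycle with a glucose assay. If glucose keeps rising after you remove the particles, enzyme is leaking, so treat them with 0.1% glutaraldehyde for 30 minutes and wash well.

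Sodium silicate is a cheap backup to add to the order, in case the ethanol released from TEOS costs you activity.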